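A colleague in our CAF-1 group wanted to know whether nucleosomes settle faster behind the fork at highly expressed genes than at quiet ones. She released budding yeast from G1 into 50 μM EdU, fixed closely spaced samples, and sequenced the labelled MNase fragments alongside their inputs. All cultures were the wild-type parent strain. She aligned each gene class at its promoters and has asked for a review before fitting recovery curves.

Her approach is appropriate, and she should fit the curves.

The labelling concern in CAF-1 work arises when cac1Δ cells are released into EdU. A dose that wild type handles well can trigger their checkpoint and badly disrupt S phase, mixing an assembly defect with a response to the label. Such a comparison calls for shifting both strains from heavy to light isotopes and isolating replicated DNA on CsCl gradients.

Here every culture is wild type, the dose is one that wild type tolerates, and both gene classes come from the same cells. There is no sensitive strain to distort the comparison. Switching to density would actually hurt: it gives roughly a third of the enrichment and reaches only DNA about five minutes old, when wild-type organization is mostly restored. EdU reaches about three minutes.

She should confirm as usual that early reads centre on origins, then compare nascent and input nucleosome peaks for each class at matched DNA age. Anything the fitted curves say about the first three minutes should be described as extrapolation.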